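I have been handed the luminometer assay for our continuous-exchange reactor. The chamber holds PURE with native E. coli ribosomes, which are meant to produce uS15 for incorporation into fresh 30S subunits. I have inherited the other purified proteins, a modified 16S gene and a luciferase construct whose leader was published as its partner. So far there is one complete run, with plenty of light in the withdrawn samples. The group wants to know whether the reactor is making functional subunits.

Light tells me that something translated luciferase, and the chamber holds two candidates. Subunits built from unmodified parts are relatively feeble, so a little native translation could account for that run. I cannot borrow someone else's assurance that this Shine–Dalgarno (SD) sequence is orthogonal. Depending on the lab, leak can be undetectable or about a tenth of normal output, and the reason is unsettled.

My first job is therefore to cross two reporters, the inherited one and a normal-SD control, with native and engineered subunits in separate reactions. I will add a blank containing no 16S. For leak, I divide native light from the inherited reporter by native light from the control. For discrimination, I divide engineered light by native light on the inherited reporter. If the first is low and the second high, I keep the constructs.

If not, I can try putting the complement of the standard strong SD on luciferase and the complement of the native anti-SD on the 16S. They must pair antiparallel, with the distance to the start codon preserved, and I must supply purified bS1. The leader would then resemble the native anti-SD and should bind it poorly. That might reach background, around 2%, but some pyrimidine-rich sites translate well, so I would repeat the test. These subunits would read other messages too, which is harmless here. The uS15 gene keeps its normal SD.

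For the reactor, I will start with 0.03 µM native 30S, 0.3 µM 50S and 0.5 µM of each supplied protein. Templates will be 20 nM for 16S, 2 nM for luciferase and 4 nM for uS15. Because uS15 binds early, it gets two hours before rRNA transcription starts. Then I will sample for four hours at 37 °C.

Leaving out the 16S template must give background. I will also omit the uS15 template, remembering that some proteins are dispensable and that removing a template eases competition.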